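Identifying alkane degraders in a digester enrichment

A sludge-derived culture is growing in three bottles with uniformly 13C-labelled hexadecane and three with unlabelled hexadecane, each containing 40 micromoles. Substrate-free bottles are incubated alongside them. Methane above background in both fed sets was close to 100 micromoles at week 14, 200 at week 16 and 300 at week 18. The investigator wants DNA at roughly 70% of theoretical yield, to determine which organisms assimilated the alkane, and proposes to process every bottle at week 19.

A single harvest date is sound when both treatments will be at the same stage on that date. This deserves a check with fully labelled long-chain alkanes, because methanogenic cultures sometimes degrade them many weeks later than the unlabelled form. Where that happens, each treatment needs its own date. Here, the labelled bottles have themselves been measured, and they have kept pace with the controls throughout the rise. There is no delay to allow for, and the proposal should go ahead.

1. Calculate the theoretical yield. At 12.25 moles of methane per mole of hexadecane, 40 micromoles can give 490 micromoles. The 70% target is therefore 343 micromoles above background.

2. Confirm the date. Both sets are gaining about 50 micromoles a week, so they should be near the target at week 19.

3. On that day, measure methane in every bottle. Subtract the substrate-free value and divide by 490 micromoles to record the final conversion.

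4. Harvest all six fed bottles together, collecting and freezing the biomass in the same way. This preserves three replicates of equal age and stage for each treatment.

5. Extract DNA from each bottle separately and run the density gradients under identical conditions. Collect fractions, measure their densities and recover the DNA.

6. Quantify or sequence the taxa across the fractions. Accept an organism as a candidate degrader only if it is enriched in the heavy fractions of the labelled bottles relative to fractions of the same density from the controls. Presence in heavy fractions alone is insufficient, since GC-rich DNA is naturally dense.

Holding the labelled bottles for additional weeks would weaken this experiment. They would move beyond their controls towards the plateau, while cross-feeding spread 13C to organisms that never attacked the alkane.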